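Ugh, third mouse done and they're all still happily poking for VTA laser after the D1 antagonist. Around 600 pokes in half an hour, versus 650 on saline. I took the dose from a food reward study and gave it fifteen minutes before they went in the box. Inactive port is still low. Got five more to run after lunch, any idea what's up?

My best bet is that the dose is too low for such a strong reward. Direct VTA stimulation can drive much more dopamine than food does, and if each poke earns a train, responding can stay near ceiling even when the reward has weakened. The low inactive count says they're still working for the laser, and 600 versus 650 in three mice could easily be daily variation. Fifteen minutes is reasonable if this is SCH 23390.

Over lunch, plot the pokes in five-minute bins against saline. Normal or faster poking early followed by a decline would suggest a weakened reward that the totals are hiding, while early suppression followed by recovery suggests the drug is wearing off. Also recheck the dilution, injection volume and the paper's species and route, and make fresh solution, since underdelivery is the next suspect. For SCH 23390 in mice, roughly 0.03 to 0.1 mg/kg is a usual range, with motor slowing increasingly likely toward the top, and a subcutaneous dose can do less when given intraperitoneally.

If you find a preparation error, fix it and carry on. If the time course shows an effect, finish the five unchanged. If it's flat, I'd keep them on a baseline or saline session today, then test all eight with vehicle, the current dose and one about three times higher, within your approved range. Counterbalance the order and leave at least 48 hours between doses. Add five minutes of open field just before each session, because the inactive port is already too low to reveal motor impairment.

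Should they keep poking until the dose slows them generally, make the task more sensitive. Find a laser frequency that supports about half their maximum rate, or run a series such as 5, 10, 20 and 40 Hz. Needing a higher frequency while still reaching the same maximum rate is good evidence of reduced reward. Progressive ratio also works if effort is your main interest.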